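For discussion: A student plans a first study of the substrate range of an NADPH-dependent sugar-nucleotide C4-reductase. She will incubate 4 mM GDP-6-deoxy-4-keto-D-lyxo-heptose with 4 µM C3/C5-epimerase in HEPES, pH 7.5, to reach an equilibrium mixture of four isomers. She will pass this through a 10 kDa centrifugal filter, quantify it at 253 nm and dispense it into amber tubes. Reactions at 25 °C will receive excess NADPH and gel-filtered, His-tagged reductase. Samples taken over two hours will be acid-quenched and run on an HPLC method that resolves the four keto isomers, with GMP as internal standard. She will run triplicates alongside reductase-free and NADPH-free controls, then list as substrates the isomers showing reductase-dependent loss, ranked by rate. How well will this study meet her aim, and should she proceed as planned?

The study treats disappearance of an isomer as evidence that it was reduced, so we need to consider other ways a peak could shrink. Keto sugar nucleotides are somewhat unstable, but the reductase-free control measures background decay. GMP corrects for injection differences, the HPLC separates all four isomers, and excess NADPH keeps the cofactor from limiting turnover.

What about the epimerase? If it remained, it would refill whichever isomer was consumed and draw down the others. A 10 kDa filter should retain a folded enzyme of this kind, so substantial carryover is unlikely, although a trace could escape.

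The reductase itself is the greater concern. Enzymes of this type are commonly related to GDP-fucose synthase, which epimerises C3 and C5 and reduces C4 in one active site. Gel filtration cannot remove an activity that belongs to the protein. If hers can epimerise, it could reduce just one configuration while converting the others into it. Several peaks would show reductase-dependent loss, and we would infer broad specificity for a selective reduction step.

Would the NADPH-free control warn us? The mixture is already at equilibrium, so epimerisation without reduction produces no net change. That control would look equally flat whether interconversion was absent or rapid. Epimerisation may also require bound cofactor. The ranking would then blend interconversion with reduction, on top of the isomers' unequal starting concentrations.

I would proceed with two additions. First, she should incubate the unequilibrated starting isomer with reductase and NADP+, with and without a little mixture filtrate, and watch for new keto isomers. Second, she should identify the reduced products, by NMR or authentic standards, and match their amounts and C3/C5 configurations to each isomer lost. That check remains informative even if epimerisation needs NADPH. I cannot tell whether her enzyme epimerises, but I am confident that the present controls could miss it, so loss alone risks overstating which isomers it directly reduces.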